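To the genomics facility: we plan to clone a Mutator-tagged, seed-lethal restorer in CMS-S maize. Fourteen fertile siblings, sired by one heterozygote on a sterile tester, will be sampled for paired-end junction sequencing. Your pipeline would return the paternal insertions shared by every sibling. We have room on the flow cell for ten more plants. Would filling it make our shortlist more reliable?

That depends on the filter, because each added sample gets its own veto. Rules with no tolerance reject real examples that depart from the usual picture. In electrophysiology, demanding large, textbook currents would probably exclude many valid recordings from small cells, whose signals are distorted by leak.

For you, the departure is a fertile sibling without the causal insertion. Only restored pollen sires seed, which strongly selects new mutations at the many loci capable of restoration. The rate is uncertain, but if it were 6%, unanimity would lose your gene about 58% of the time with fourteen plants and 77% with twenty-four. You could be left pursuing bystanders.

Send the extra plants, but have us retain insertions present in at least twenty of twenty-four, ranked by agreement. Keep near misses even alongside perfect matches. Sample early enough to confirm noncarriers by PCR and cross them with CMS-S heterozygous carriers. Normal kernels show that an exception has a different restorer and should be discounted. An ear with about half defective kernels shows allelism, and does count against that candidate.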